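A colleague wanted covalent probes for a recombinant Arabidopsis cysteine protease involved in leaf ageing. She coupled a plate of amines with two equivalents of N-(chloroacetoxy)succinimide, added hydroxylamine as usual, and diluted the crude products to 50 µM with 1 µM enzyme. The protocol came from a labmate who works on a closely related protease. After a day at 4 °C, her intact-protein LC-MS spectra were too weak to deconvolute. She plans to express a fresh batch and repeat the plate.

Fresh protein may fail in the same way. Hydroxylamine travels into the assay with the products and can abolish the intact-protein signal of some targets. The labmate's experience offers no assurance, because close homologues can differ in tolerance. The mechanism is unsettled and no safe concentration is established, so she needs a direct test.

She should incubate the protease for 24 hours at 4 °C with four separate additions: DMSO, hydroxylamine alone, a quenched amine-free reaction and an unquenched one. She should then compare absolute signal, as well as mass and adducts.

If hydroxylamine depresses the signal, she should remake the plate and leave it unquenched, provided the unquenched blank leaves the protein mostly unmodified. Reagent-only wells will show the background from leftover ester, about 76 Da per chloroacetylation. Heavy background calls for less ester or purified products. If even the DMSO sample is weak, she should check the protein and instrument.

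Hits should give the expected single adduct and outlabel their purified parent fragments at equal concentration. She should discard multiple labellers and confirm the remaining hits after purification.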